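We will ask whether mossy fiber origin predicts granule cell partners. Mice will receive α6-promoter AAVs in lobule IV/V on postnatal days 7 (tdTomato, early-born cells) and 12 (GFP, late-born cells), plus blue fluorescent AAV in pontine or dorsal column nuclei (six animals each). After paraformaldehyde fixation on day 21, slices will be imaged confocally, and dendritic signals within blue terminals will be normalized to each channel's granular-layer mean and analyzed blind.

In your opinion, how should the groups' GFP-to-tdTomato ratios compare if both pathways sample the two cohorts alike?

Let's write each terminal's signal as the number of labelled dendrites times their brightness, divided by that channel's granular-layer mean. Overall differences in viral dose, expression time and fluorophore brightness largely cancel in that division.

Could the two proteins fill dendrites differently? The layer mean includes cell bodies, so unequal filling would survive normalization, as would smaller claws on the younger cells. However, both proteins are soluble, the dendrites are short, and even GFP has had nine days to accumulate. More decisively, we use the same colour assignment in both groups. If GFP under-reported dendrites by 20%, both ratios would fall by 20%. To create a group difference, filling would have to depend on which mossy fiber a dendrite contacts, and we have little reason to expect that.

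We might also worry that the pathways end in regions with different labelling. That would need a consistent local colour imbalance, which taking the mean from the surrounding granular layer largely removes.

So if both pathways sample the cohorts alike, we expect the pontine and dorsal column groups to have the same GFP-to-tdTomato ratio within animal-to-animal scatter. It should be near one, though it need not be exactly one. A consistent group difference would support origin-dependent partnering.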